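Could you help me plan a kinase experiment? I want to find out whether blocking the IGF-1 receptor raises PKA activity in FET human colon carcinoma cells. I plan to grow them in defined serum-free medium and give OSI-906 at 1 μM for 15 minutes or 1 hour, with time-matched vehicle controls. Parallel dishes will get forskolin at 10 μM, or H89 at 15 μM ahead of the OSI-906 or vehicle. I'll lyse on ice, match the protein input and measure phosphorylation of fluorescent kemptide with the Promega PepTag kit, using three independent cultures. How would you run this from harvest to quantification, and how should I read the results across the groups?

An OSI-906 rise that H89 suppresses, with forskolin working, means PKA activity has increased. No rise despite a forskolin response means no detectable activation.

Rinse cold, lyse with protease and phosphatase inhibitors, clear and match protein. React within the linear range, typically 30 minutes, omitting the cAMP activator so you preserve treatment differences. Heat-stop, separate on 0.8% agarose and quantify the phosphorylated, anode-migrating fraction. Subtract no-lysate blanks and compare with time-matched vehicle across the three cultures. H89 alone shows basal inhibition.

RSK and S6K can also phosphorylate kemptide and are H89-sensitive, but blocking IGF-1R should lower their activity, so they are unlikely to explain a rise.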